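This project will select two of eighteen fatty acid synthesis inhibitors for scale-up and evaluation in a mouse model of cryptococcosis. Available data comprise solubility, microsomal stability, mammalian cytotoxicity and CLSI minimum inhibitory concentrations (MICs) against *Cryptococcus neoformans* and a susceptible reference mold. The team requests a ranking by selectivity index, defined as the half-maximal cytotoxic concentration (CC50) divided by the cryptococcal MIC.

Remeasure every cryptococcal MIC in air and 5% CO2 side by side, and rank on CC50 divided by the CO2 value. The existing denominators come from air, whereas tissue CO2 can sensitize this yeast to lipid synthesis inhibitors. Using them could eliminate the best candidate, so apparently inactive analogues will also be retested.

**Measurement.** Paired twofold dilutions will share an inoculum (1,000 cells/mL, 200 µL per well) and medium (RPMI 1640, 165 mM MOPS, pH 7, no serum or Tween 80). Plates will carry permeable seals and be scored for complete inhibition after 72 hours at 35°C. Runs with pH drift or poor drug-free growth in either atmosphere will be excluded.

**Analysis.** We will tabulate both MICs and their air-to-CO2 ratio, treating reproducible ratios of at least four as real. No common correction factor will be applied, because the effect is sparsely documented and may vary between analogues.

**Selection.** Compounds approaching their reference mold potency under CO2 will remain eligible, subject to solubility and stability. Those inactive under both conditions will rank last. Efficacy remains for the mouse work to establish.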